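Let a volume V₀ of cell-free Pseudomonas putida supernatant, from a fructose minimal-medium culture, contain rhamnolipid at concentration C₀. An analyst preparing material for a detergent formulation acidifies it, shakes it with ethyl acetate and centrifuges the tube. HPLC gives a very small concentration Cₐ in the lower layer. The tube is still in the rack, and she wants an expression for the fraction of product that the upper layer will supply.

Begin with conservation of mass. The initial amount, S = C₀V₀, is divided among the water, the solvent and any interphase between them:

S = A + O + I.

Here A = CₐVₐ and O = CₒVₒ. Both final volumes must be measured, because the liquids partly dissolve in each other. Rearranging gives:

(S − A)/S = O/S + I/S.

Her aqueous assay fixes only the left side, which equals recovery only when I is negligible. With a substantial interphase, it can approach one while O/S is nearer one half. She must therefore measure Cₒ in the solvent and report CₒVₒ/(C₀V₀). The gap between removal and recovery estimates I/S, although it does not prove where the missing product lies.

Now consider pH. From strongly to mildly acidic conditions, A stays near zero, so O ≈ S − I. Maximizing recovery thus means minimizing the interphase, which grows with either excess or insufficient acid. She should set fresh supernatant to pH 3.0 before adding solvent. Since that optimum is only roughly known, she can check it by comparing O/S in triplicate at pH 2, 3, 4 and 5.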